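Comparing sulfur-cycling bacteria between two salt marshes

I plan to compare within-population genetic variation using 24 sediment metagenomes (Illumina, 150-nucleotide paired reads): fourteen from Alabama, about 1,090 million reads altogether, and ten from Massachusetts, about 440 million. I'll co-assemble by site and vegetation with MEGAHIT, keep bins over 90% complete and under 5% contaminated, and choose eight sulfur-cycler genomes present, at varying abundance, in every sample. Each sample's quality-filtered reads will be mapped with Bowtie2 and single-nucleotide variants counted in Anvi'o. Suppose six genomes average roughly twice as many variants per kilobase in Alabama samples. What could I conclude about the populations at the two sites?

You could not yet conclude that the Alabama populations are more diverse, because deeper sequencing could produce much or all of that difference.

Alabama averages about 78 million reads per sample and Massachusetts about 44 million, a roughly 1.8-fold advantage in the same direction as your result. A variant is counted only when its position has enough coverage and the minority allele appears often enough to be distinguished from error. At the modest coverage typical of sediment genomes, extra reads can reveal many more variants in an equally diverse population. Dividing by kilobases does not correct this, and agreement among six genomes is weak reassurance because they share the same libraries.

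Each genome's coverage also depends on its abundance, so equalising total reads is insufficient. Subsample mapped reads to equal coverage for each genome across samples, dropping samples that are too shallow, and recount variants at positions adequately covered at both sites. Compare nucleotide diversity too, since it is less sensitive to depth. If Alabama's excess persists, it supports greater variation within those six populations.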